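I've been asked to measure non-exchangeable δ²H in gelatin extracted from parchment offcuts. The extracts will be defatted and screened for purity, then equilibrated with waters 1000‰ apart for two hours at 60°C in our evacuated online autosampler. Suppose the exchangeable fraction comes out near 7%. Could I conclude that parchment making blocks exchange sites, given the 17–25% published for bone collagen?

Most people would worry first about grease diluting the protein, but defatting and screening cover that.

What bothers me is that my baseline would come from a different procedure. A reference figure absorbs the circumstances in which it was obtained, and predicts them wherever it is taken. Earthworm testers meet this when a moisture percentage suited to artificial soil leaves natural soil too dry, since its small pores hold water more tightly.

My equivalent of artificial soil is offline equilibration, which supplied most of those collagen values and may inflate them through re-adsorbed moisture. I could credit the parchment maker with a drop that belongs to the instrument.

Bone collagen itself can show only about 6%, roughly 5–10%, when treated online as I intend. So 7% wouldn't demonstrate blocked sites, even against a halved literature range. That low figure hasn't held uniformly across laboratories, and for skin gelatin it is only a suspicion.

I'll check by running bone collagen and gelatin from untreated hide beside the parchment, with two 0.3–0.4 mg aliquots of each, one per water. The bone pairs should separate by about 60‰ if the figure holds here. I'll calculate every sample's own fraction, and consider a manufacturing effect only if parchment differs from hide by more than the replicate scatter.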